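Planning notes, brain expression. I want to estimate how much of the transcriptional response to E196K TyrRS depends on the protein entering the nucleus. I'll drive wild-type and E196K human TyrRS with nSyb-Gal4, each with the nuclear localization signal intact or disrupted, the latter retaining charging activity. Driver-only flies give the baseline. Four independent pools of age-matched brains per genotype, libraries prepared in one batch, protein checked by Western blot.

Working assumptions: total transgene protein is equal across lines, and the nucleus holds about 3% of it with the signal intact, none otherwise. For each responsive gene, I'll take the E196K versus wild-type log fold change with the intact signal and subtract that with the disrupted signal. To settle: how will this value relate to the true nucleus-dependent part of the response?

I'll picture a neuron that has been making this enzyme since it differentiated. With the signal intact, 97 of every 100 transgenic molecules are in the cytoplasm and three are in the nucleus. With it disrupted, all 100 stay outside. The neuron loses its entire nuclear exposure, but it also gains some cytoplasmic enzyme, and I need to know whether it would notice.

The gain is 100/97, or about 3%. If the cytoplasmic response scales roughly with dose, a one-unit log2 effect of E196K would grow by about 0.03, and my subtraction would wrongly book that as a small opposing nuclear effect. To produce an error of even 0.3, the response would have to be about ten times steeper. Nothing here suggests such a threshold, and with total protein equal, there is no larger pool to redistribute.

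Next I wonder whether the neuron is still in its living state when I collect its RNA. During anaesthesia, dissection and the wait for the rest of the pool, it may become stressed, and stress can send TyrRS into the nucleus. However, a shared handling response cancels. To bias my value, it would have to differ between E196K and wild type, depend on the signal, and rival days of accumulated expression within minutes. With quick dissection into cold buffer and prompt freezing, that is unlikely beyond perhaps a few rapidly induced genes.

Under my assumptions, then, the value should closely approximate the nucleus-dependent part of the E196K-specific response, on the log scale. Its dose bias is roughly 3% of the cytoplasmic effect and opposite in sign, which is probably below what four pools can resolve. A value near the intact-signal fold change means that gene's response largely requires nuclear entry, directly or indirectly, while a value near zero means it largely does not. I can keep the subtraction as planned.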